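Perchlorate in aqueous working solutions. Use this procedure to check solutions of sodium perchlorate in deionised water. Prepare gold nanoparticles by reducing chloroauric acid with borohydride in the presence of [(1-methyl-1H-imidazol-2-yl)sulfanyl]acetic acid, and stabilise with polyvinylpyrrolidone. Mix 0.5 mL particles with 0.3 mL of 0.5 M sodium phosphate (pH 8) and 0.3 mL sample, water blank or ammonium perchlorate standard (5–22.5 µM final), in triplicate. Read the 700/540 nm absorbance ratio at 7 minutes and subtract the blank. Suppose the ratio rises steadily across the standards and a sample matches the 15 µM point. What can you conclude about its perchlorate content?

I first want to know what separates the sample from the standards, apart from any difference in perchlorate. Both receive the same particles, buffer and seven minutes, and the sample brings only deionised water as its matrix. That leaves the counter-ion, which is ammonium in the standards and sodium in the sample. Cations can aggregate negatively charged gold particles, and a water blank would not cancel an ammonium effect, because ammonium rises in step with perchlorate. If it contributed, the calibration would be too steep and I would underestimate the sample.

How much could it contribute? The buffer is diluted to about 0.14 M phosphate, which at pH 8 supplies roughly 0.26 M sodium to every tube. Ammonium reaches only 22.5 µM, about ten thousand times less, so its effect on charge screening is negligible. To compete, it would need to bind the surface thousands of times more strongly than sodium does, and neither the carboxylate ligand nor polyvinylpyrrolidone offers such a site. About 5% is present as free ammonia, but a micromolar trace of that weak ligand is unlikely to displace a sulfur-bound coating. The buffer also removes any pH difference between the salts.

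I therefore read the rising ratio as a response to perchlorate and accept the calibration for the sodium salt. The sample gives about 15 µM perchlorate in the assay mixture. Since 0.3 mL was diluted to 1.1 mL, the original solution contains about 55 µM, or roughly 5.5 mg/L as perchlorate ion.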